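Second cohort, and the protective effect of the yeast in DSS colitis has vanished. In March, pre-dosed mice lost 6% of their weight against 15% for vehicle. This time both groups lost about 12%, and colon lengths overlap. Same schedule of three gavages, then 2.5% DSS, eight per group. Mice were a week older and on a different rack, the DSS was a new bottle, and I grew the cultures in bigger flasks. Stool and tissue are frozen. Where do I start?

Start with the yeast, since your treated mice shifted much more than the controls. Bigger flasks can change aeration and growth phase, altering the live dose or cell wall. Compare harvest ODs and any back-plating, then grow both flask sizes side by side and count CFU. Yeast qPCR on both cohorts' stool will help show whether exposure fell.

Next come rack-related microbiota differences, worth checking by 16S on baseline stool if exposure matches. Check the DSS lot too, although controls still got sick. The extra week is unlikely to matter.

March may also have overestimated the effect, especially with few cages. Repeat with vehicle and both flask preparations, using one DSS lot, one rack and at least four cages per group. If neither protects, treat the original result as unconfirmed.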